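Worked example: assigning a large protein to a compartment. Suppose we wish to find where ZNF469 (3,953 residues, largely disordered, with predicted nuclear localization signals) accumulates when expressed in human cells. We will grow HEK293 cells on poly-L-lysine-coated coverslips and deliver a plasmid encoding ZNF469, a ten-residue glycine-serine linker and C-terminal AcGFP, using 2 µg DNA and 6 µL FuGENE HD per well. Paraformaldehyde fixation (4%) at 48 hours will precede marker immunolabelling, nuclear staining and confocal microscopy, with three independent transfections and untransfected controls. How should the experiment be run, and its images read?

A fluorescent fusion is carried wherever the targeting signals of its partner take it. Here the partner is roughly 410 kDa, far too large to diffuse through nuclear pores, so nuclear accumulation implies active import. Because AcGFP is at the C terminus, fluorescence also generally requires translation of the whole coding sequence.

Might the tag itself redirect the protein or cluster it? It would have to supply a targeting signal, hide one, or associate with itself. AcGFP is a monomer of about 27 kDa with no targeting sequence, and it sits on a flexible linker. Nuclear localization signals in a long, disordered chain should remain accessible. The fusion is therefore a reasonable reporter, and the experiment can proceed as designed.

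Transfect at about 60 to 80% confluence. At 48 hours, fix for 10 to 15 minutes, permeabilise with 0.1 to 0.2% Triton X-100, block, and label with markers such as lamin B1 for the nuclear boundary and calnexin for the endoplasmic reticulum. Counterstain with DAPI. Expect a minority of cells to be fluorescent, since the coding sequence alone is nearly 12 kb.

Collect confocal stacks with sequential channels and fixed, unsaturated settings, using untransfected cells to define background. Score about 30 to 50 healthy interphase cells per transfection, favouring low to moderate expression. Measure background-subtracted nuclear and cytoplasmic intensities, and summarise their ratio with each transfection as one replicate.

Signal inside the lamin boundary and well above the cytoplasmic level indicates nuclear accumulation, which is what the sequence predicts. Record whether it is diffuse or punctate and whether it avoids nucleoli. Cytoplasmic signal should be assigned to an organelle only where it follows that marker in single optical sections. A pattern that recurs in all three transfections can be reported as the location of expressed ZNF469 in HEK293 cells.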